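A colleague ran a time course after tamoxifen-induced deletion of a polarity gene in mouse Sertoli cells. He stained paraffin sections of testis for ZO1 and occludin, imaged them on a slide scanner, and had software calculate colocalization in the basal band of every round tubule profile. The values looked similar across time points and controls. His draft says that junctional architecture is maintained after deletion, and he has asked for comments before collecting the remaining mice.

The draft claims more than these images can show. Each round profile cuts across a mesh lying parallel to the tubule wall. Disconnected scraps of that mesh can stay basal and contain both proteins, so colocalization can remain high despite severe fragmentation. Scanning more profiles repeats the same blind spot. He should state that the proteins remain near the basement membrane and examine the remaining mice by whole mount:

1. Strip the tunica albuginea from a fresh testis and separate the tubules in PBS.
2. Digest with 1 mg/ml collagenase for 5 minutes at room temperature, and wash.
3. Fix at 4°C for 5 hours in 1% paraformaldehyde in PBS with 2 mM CaCl₂, and wash.
4. Permeabilize in PBS with 0.25% Triton X-100 and 0.05% Tween 20 for 25 minutes, and wash.
5. Block in PBS with 5% BSA, 10% fetal bovine serum and 0.1% Tween 20 for 1–2 hours.
6. Incubate with ZO1 and WT1 antibodies overnight at 4°C. Wash, add secondaries for 1–2 hours, wash and mount. His occludin antibody would first need validation on control tubules.
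7. Take confocal stacks through the junctional layer from the tubule surface. Make maximum-intensity projections without the far wall, which could fill gaps.

The face-on view is what matters most, because it shows whether ZO1 runs continuously along the borders of the WT1-positive Sertoli cells. Parallel controls must show connected outlines, or handling and staining are suspect. He should sample several regions per mouse because junctions remodel with stage. The fraction of cells with unbroken outlines per mouse is a reasonable but unvalidated score.

Nobody should read a normal result as excluding mild defects, for which sensitivity is unknown. Germ cell loss at late time points may also change the pattern. Claims about membrane contacts would need electron microscopy, and claims about sealing would need interstitial sulfo-NHS-LC-biotin injection in separate testes.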